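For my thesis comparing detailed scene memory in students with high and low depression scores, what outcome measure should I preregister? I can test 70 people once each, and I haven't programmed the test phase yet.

I would preregister the lure discrimination index from an old/similar/new test. Calculate it as the proportion of "similar" responses to lures minus the proportion of "similar" responses to new scenes, which corrects for willingness to say "similar". In an old/new test, people can reject a lure by noticing the change or by failing to retrieve the original, and depression could affect either.

Have people study about 100 scenes for 3 seconds each while making an indoor/outdoor judgement. After a 10 to 15 minute filler task, test 50 repeats, 50 lures and 50 new scenes, counterbalancing which images serve in each role. Standardise the instructions, with "old" meaning identical and "similar" meaning like a studied scene but changed. Pilot on six to eight people outside your sample, checking for floor and ceiling effects.

Name the group difference in that score as your single primary test, and specify exclusions in advance. Make recognition ("old" to repeats minus "old" to new scenes) secondary. To claim that detail is especially affected, show that the group difference survives adjustment for this general recognition score. Report all response proportions too, since frequent "similar" responses to repeats suggest that it is being used for "unsure".

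If you need standard signal detection measures, use a six-point old/new confidence scale for repeat versus lure d′ and ROC area, accepting the ambiguous rejections. If you would like simpler scoring, use accuracy at choosing between each studied scene and its lure side by side, although familiarity helps more in that format. If by detail you mean what people can describe unaided, use the number of correct details recalled, scored by two raters blind to group.

Power is your main constraint, since 35 per group gives 80% power only for an effect of about d = 0.68, and depression effects on memory are often smaller. Prescreen online to recruit clearly high and low scorers, then repeat the questionnaire on the day. If you cannot prescreen, analyse the scores continuously, because a median split wastes power.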